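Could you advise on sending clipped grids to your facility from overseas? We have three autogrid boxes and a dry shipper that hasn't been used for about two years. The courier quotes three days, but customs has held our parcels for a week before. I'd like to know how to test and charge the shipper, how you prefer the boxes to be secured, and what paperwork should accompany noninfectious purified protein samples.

Plan for at least 14 days of cold, and test the shipper before booking. These are the usual arrangements, so confirm the holder format and import requirements with the staff receiving it.

1. Inspect the neck and plug, then weigh the shipper warm and empty.
2. Fill slowly with liquid nitrogen, topping up until absorption stops, and soak for 24 hours. Persistent exterior frost or sweating suggests a failed vacuum.
3. Pour off the free liquid and weigh daily, ideally for two weeks. Absorbed nitrogen mass divided by daily loss estimates hold time. Borrow or rent another if it can't stay below −150 °C that long.
4. Recharge just before dispatch. Tighten the box lids and secure the boxes in a lidded puck or a vented, precooled 50 mL tube with a retrieval string, packed against rattling. Drain all free liquid.
5. Include a grid map, pro forma invoice, any import permit, and a signed letter stating the protein's source, expression host and noninfectious research use. Have the courier confirm the waybill wording, normally "Not restricted, Special Provision A152".

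Ship on a Monday, email the paperwork ahead, and declare the shipper as returnable. Use its protective case and mark it upright, since lying sideways sharply cuts hold time. Keep backup grids at home.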